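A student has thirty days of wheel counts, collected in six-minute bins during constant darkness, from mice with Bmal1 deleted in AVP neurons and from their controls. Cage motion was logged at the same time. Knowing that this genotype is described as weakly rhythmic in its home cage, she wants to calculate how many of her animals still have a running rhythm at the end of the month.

A single month-long periodogram could overcount persistent rhythms. It folds counts at a trial period and averages across cycles. If a fraction f of cycles has amplitude A and the remainder has none, the folded amplitude is roughly fA, which can remain significant.

These mutants mostly lose wheel rhythms around days 10–20 despite usually retaining weak home-cage rhythms. Therefore, calculate separate chi-square periodograms for days 1–10 and 21–30 for each animal and readout, requiring rhythmic controls and adequate running. Evidence across labs is mixed, so verify any loss on the actograms.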